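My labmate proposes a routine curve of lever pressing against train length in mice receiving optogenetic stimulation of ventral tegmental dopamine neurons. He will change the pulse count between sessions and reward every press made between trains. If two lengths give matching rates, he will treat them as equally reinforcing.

That inference fails on this schedule. Mice press similarly for 4, 8 and 16 pulses at 25 Hz, yet longer trains sustain more pressing once a 1 s lockout follows train offset.

Since labs report differing results, he should stabilize responding, then counterbalance his extreme lengths at 0 and 1 s within mice. A larger gap in press rates outside stimulation at 1 s indicates masking. He should also pilot ratios averaging 5–10 presses, established for frequency in rats though not for duration. I recommend building the curve around a 1 s lockout.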